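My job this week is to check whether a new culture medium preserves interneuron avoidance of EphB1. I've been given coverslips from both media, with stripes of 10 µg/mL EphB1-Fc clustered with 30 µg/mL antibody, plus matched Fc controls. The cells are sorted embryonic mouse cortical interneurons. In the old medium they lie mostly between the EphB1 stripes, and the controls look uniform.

The usual choice would be to keep the standard dose and compare avoidance, and that is right here. I'd test fivefold more protein if I had to judge an evenly spread second population that might stop on the cue, since stopping can take more than repulsion. These are sorted interneurons, however, and their repulsion is already visible. I'll score the existing coverslips, divide soma counts by area, and compare D_on/(D_on + D_off) between media. Similar values below 0.5, with neutral controls, will support switching.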